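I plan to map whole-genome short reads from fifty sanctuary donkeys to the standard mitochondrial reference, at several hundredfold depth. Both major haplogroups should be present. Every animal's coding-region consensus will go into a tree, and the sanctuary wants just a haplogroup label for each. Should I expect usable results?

Best answer: One group will be farther from your standard, which matters whenever a score rises with such an incidental difference. An enzyme can similarly appear to prefer methylated pectin when the real attraction may be shorter chains. In donkeys, the distant haplogroup collects spurious heteroplasmy calls despite strict filtering, so counting them requires lineage-matched references.

That error needs mixed sites to be tallied as a result or used to reject animals. You keep everyone and want only labels, which rest on the many fixed differences between haplogroups. Mapping to the standard reference is the normal, adequate way to get those. Expect two clear branches, run the mapping as planned, and label each donkey by its branch.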